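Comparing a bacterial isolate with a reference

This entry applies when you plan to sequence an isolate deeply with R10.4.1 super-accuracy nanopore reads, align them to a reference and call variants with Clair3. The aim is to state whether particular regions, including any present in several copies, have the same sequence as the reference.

Variant calls come from reads stacked wherever an aligner places them, and similar copies offer competing placements. That probably explains why Clair3 and most other callers miss real SNPs in one long, variant-dense E. coli repeat pair. How often other repeats fail is unknown, so follow these steps whenever your conclusion depends on one.

1. Align the reference to itself with `nucmer --maxmatch --nosimplify`, run `show-coords -rTH -I 60`, and discard self-matches. The remaining matches locate repeats.
2. Compare base counts across each copy with nearby single-copy sequence, because missed sites show excess mixture that total depth cannot reveal.
3. Recount using only primary alignments extending well into unique flanks. This matters most, because flanks establish each read's origin.
4. Declare a copy identical only if ample anchored reads cover all of it and match as uniformly as single-copy reads do. Absent calls alone prove nothing.
5. If anchored reads are sparse, mixed or show another allele, first try Medaka with your basecaller's model, since it recovers the E. coli variants. Alternatively, assemble the copy with both flanks. Record it as unresolved until settled.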